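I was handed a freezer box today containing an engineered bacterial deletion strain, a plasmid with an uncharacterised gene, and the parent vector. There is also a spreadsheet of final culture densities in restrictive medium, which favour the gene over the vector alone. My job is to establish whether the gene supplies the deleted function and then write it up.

That gap could mean that the gene helps or that the parent vector hurts, and endpoints cannot tell me which. I remember that empty pBAD30 promotes ϕ80 prophage lysis in GR536, and that even an unrelated insert can ease it. That is only one host and vector, so I should check mine before blaming it.

Above all, I need two more cultures: the strain without a plasmid and the strain with an inactivated gene. If they keep up with the candidate, I have no evidence of rescue.

I will take readings at six-minute intervals in restrictive and replete media, then search linear plots for stalls below about OD600 0.25. Around any stall, I will count viable cells and titre cleared supernatant on a sensitive lawn.

If the vector promotes lysis, I will replace it with the inactive construct and use FLP to excise any FRT-flanked resistance cassettes. The prophage would remain, so I must recheck that baseline against plasmid-free cells. I will write "complements" only for an advantage over sound controls that is specific to restrictive medium.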